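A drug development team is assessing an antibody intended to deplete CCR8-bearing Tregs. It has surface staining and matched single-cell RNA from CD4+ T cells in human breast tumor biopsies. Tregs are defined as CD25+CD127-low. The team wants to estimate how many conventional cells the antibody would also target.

Score CD25+CD127+ cells separately before counting conventional targets.

**Why does this matter?** In breast tumors they can resemble activated Tregs and share their clones, so calling them conventional could exaggerate unwanted targeting.

**How is their identity checked?** Compare FOXP3, LAYN and CTLA4 with Tregs and CD25-negative cells from the same biopsy. The supporting evidence is thin, and expression does not prove suppression.

**What should be reported?** Give the CCR8-positive fraction of each of the three populations per patient, stating whether the double-positive cells looked regulatory or conventional.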